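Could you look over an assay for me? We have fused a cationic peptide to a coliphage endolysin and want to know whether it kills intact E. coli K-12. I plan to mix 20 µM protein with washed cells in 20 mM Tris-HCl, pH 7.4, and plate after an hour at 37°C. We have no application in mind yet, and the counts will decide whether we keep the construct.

Widen the test before letting it reject anything. One such fusion looks inert against a *Salmonella* strain in your buffer, yet kills it in HEPES at pH 7.4 or Tris at pH 8.0. That is not established for *E. coli*, so check for it.

Suspend about a million CFU/mL in 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. Keep your dose and temperature, and plate at 0, 3, 6 and 12 hours alongside matching enzyme-free controls. Keep the construct if it reproducibly kills in any condition whose control survives.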